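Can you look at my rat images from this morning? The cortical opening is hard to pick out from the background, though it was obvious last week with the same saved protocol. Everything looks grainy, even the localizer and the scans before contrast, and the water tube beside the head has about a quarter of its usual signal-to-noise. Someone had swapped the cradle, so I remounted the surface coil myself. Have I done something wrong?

I can't see the images here, but the remounted coil is the likeliest cause, and usually easy to fix. The water tube's poor signal-to-noise points to reception, so your opening may be fine.

Using a phantom, repeat the localizer after each step:

1. Check that the loop lies flat, close and at isocentre. Facing down the bore, it loses most of its signal.
2. Reseat the connectors and confirm that the surface coil, rather than the volume coil, is receiving.
3. Tune and match if adjustable, then rerun the prescan adjustments.

If it stays grainy, try the old cradle and a spare coil, and ask the facility to check the cable and preamplifier. Smoothing and comparison with the opposite cortex may rescue today's data. Photograph the mounting once it works.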